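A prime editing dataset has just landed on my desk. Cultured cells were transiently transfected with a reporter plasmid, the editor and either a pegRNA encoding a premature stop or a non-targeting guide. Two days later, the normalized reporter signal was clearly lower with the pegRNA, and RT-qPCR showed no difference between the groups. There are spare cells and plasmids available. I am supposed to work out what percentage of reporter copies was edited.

The usual move is to call the percentage of protein lost the editing efficiency, but that tends to run high. Simply directing a nickase to a reporter can reduce its protein with no edit and no fall in mRNA, so my flat RT-qPCR settles nothing.

I will repeat the transfection, adding Cas9 H840A without reverse transcriptase, paired with the same pegRNA. Its drop relative to the non-targeting group gives me the background. For efficiency, I will deep-sequence DNA harvested in parallel and divide exact-edit reads by all aligned reads. Until then, editing is unmeasured and probably below the protein loss.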